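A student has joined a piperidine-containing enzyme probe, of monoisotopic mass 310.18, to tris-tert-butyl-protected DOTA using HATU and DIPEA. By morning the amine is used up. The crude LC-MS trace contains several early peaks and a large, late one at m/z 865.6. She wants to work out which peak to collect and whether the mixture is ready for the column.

A hasty assignment would call the late peak an adduct needing heat. That problem arises with unprotected DOTA-p-nitrophenyl ester, where the conjugate can carry up to three extra nitrophenyl groups, adding 121.02 each, which 3 hours at 70 °C removes. Here the three spare acids are blocked and no reagent supplies nitrophenyl groups, so only amide formation enters the calculation:

M = amine + protected DOTA − water = 310.18 + 572.38 − 18.01 = 864.55.

Protonation gives m/z 865.6. The late peak is therefore the protected product. Purify it without heating, then deprotect as usual.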